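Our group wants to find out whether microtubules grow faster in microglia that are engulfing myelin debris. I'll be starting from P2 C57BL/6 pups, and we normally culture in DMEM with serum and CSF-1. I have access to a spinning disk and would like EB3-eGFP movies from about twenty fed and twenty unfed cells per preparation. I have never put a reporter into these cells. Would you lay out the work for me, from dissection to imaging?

The choice that matters most is the vector: order single-stranded AAV-DJ with EB3-eGFP under the CBh promoter. You will hear that microglia require mRNA, or an evolved capsid and 5-7 days of waiting. In neonatal mouse cultures like yours, though, this catalogue capsid gives trackable comets after two days. Labs do not all get the same results, so step 4 builds a check into your first run.

1. Triturate the brains and grow the mixed culture for 10-14 days in DMEM with 10% FBS.

2. Shake at 300 rpm for 60 minutes. Seed the released microglia on collagen IV-coated glass in the same medium plus 10 ng/mL CSF-1, and plan to finish within four days.

3. The next day, add virus at an MOI of 5 × 10^4. A well of 40,000 cells needs 2 × 10^9 vector genomes. Bench experience is that this gives low, fairly even expression, which is what you want for distinct comets.

4. Since microglia can sense vectors, set up three myelin-free conditions alongside: untreated, virus only, and 5 µg/mL LPS. At 48 hours, assess the percentage of green cells, comet trackability, survival, and Nos2, Ptgs2 and Il1b expression. Virus alone produces no detectable increase in inflammatory markers, although the testing behind that is limited and could miss a brief response.

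5. Two days after infection, feed myelin to half of the experimental wells. Record 300 frames per cell at one frame per second, and track the comets. Twenty cells per group requires only a portion of the culture to be labeled.

Expect the virus-only well to have clear comets and otherwise resemble the untreated one. If it doesn't, try adjusting the dose or replacing the lot, and go to mRNA or a specialized capsid only if the trouble continues. Order the AAV-DJ now, and book the microscope for the third day after shake-off.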